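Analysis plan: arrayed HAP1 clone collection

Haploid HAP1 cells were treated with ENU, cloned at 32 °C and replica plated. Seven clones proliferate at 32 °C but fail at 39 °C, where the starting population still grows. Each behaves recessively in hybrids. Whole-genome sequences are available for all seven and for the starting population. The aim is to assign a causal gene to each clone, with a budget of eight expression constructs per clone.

Rationale. A clone may carry an essential protein that fails when heated, or it may lack a protein that only heated cells need. Selecting missense changes in essential genes would miss the second kind twice, by deleting null alleles and by demoting genes dispensable at 37 °C. Neither truncation nor dispensability will therefore count against a candidate.

1. Phenotyping. We will hold each clone at both temperatures for about a day, stain DNA, tubulin and actin, and identify the stage that fails.

2. Variant retention. We will keep hemizygous or homozygous changes absent from the starting population. These will include nonsense, frameshift and canonical splice variants at any position, gene-disrupting deletions, missense changes and in-frame indels.

3. Ranking. Involvement in the failing process, or a neighboring one, will be the main criterion. Annotation will count for less when the arrest is nonspecific. Genes hit in independent clones will move up. Having paralogs will not exclude a gene, and normal abundance, localization or assay activity will not clear a missense variant.

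4. Construct allocation. One group will contain conserved missense changes in essential genes. The other will contain truncations and damaging missense changes, whatever their essentiality. Good phenotype matches from both will be tested first, and the groups will share any remaining places.

5. Rescue. Wild-type cDNA must restore growth and morphology at 39 °C, and mutant cDNA must fail to do so. We will immunoblot cells grown at 32 °C to see whether the protein is already missing.

6. Reconstruction. We will knock out each rescuing gene in parental cells, recover clones at 32 °C and compare them at 32, 37 and 39 °C. A heat-sensitive knockout corrected by re-expression will establish that the requirement depends on temperature.

Limits. Evidence for such nulls is narrow and their frequency is unknown, so heat-labile candidates remain in every panel.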